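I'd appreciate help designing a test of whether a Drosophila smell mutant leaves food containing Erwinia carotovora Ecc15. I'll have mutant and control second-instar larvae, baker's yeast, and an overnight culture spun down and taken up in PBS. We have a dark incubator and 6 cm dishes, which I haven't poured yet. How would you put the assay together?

Start with the fact that your stimulus is alive and will have been taken out of its growth medium. Living material can survive on rations too thin to support the activity you need. Isolated mouse muscle, for example, shows no detectable rise in protein synthesis when stretched in a simple glucose and amino acid buffer, but does in complete medium, possibly because of the extra nutrients.

For your bacteria, the dish provides those surroundings. Fill it with plain agar or agarose and both genotypes will stay, hiding any difference between them. Yeast paste doesn't make up for it, apparently because stationary-phase Ecc15 needs further nutrients before it produces aversive cues.

So pour LB agar, which is part of the stimulus. Mix 100 µL of suspension at OD600 200 into 0.5 g yeast, and leave 100 µL patches on the plates for 30 minutes at room temperature. Add at least 40 larvae per plate and count over 2.5 hours, with clean-yeast plates alongside. Judge the mutant only once control larvae are leaving the contaminated patches.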